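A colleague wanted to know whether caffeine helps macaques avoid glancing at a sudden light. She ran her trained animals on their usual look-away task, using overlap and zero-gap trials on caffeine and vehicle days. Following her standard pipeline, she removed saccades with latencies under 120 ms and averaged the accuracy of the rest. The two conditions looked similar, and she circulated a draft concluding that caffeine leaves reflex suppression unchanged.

The 120 ms cutoff discards the very responses in which macaque gaze is most strongly captured, those starting about 100 ms after the light. Reflex-like errors at 160–250 ms are common in non-urgent human testing, but that range should not guide her. Her average also merges capture, lapses and response speed, which caffeine could shift in offsetting ways.

Restoring the deleted trials will not suffice, because her conditions rarely produce such early movements. She should let fixation offset release the animal and interleave gaps of 100 ms, sometimes 200 ms, before the light. She needs several thousand trials per animal and treatment, with guesses retained and cue-to-saccade times covering 0–300 ms.

She can then plot accuracy against that time in sliding 20–40 ms bins and fit a curve that allows a dip. The main comparison is when accuracy recovers to 75%. The deficit below chance measures capture, and only each treatment's plateau measures lapses.

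This pattern has not been uniform across laboratories, so she should confirm a chance baseline and a well-sampled trough in every animal before revising the draft.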